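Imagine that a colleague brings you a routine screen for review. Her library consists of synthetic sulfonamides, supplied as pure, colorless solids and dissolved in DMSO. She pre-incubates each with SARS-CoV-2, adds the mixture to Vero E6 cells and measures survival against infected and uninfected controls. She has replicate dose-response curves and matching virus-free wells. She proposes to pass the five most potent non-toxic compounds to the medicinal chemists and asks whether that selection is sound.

Her selection is sound. Ranking by protection can mislead when the samples are ethanol extracts of leaves, which frequently contain the chlorophyll breakdown product pheophorbide A. Small amounts of it can account for a hit in this kind of assay. Findings on that differ among laboratories, which is why people screening leaves should try the pure pigment under their own conditions.

Her samples, however, are individual synthetic compounds. No leaf material enters their preparation, and they are unrelated to chlorophyll. There is no pigment contribution to estimate, and each curve already belongs to a known substance at a known concentration.

The rest of her design supports the usual reading. The two controls let her express protection as (sample − virus control) / (cell control − virus control). Her virus-free wells show whether a compound harms the cells or raises their signal by itself, and her replicates show how consistently it performs.

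She should order the compounds by potency within their non-toxic ranges and send the best five to the chemists as proposed.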